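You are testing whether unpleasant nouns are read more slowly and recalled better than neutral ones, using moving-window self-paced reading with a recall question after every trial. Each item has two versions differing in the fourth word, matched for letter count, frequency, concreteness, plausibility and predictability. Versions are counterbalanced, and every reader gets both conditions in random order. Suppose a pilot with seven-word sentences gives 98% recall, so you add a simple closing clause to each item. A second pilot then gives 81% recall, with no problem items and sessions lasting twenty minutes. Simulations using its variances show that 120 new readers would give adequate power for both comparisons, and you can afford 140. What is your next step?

Your first pilot left almost no room for unpleasant nouns to be remembered better. At 81%, the second leaves room in both directions, and no problem items are dragging the average down. What remains is whether the revision changed what either measure picks up.

A button-press interval reflects word recognition, but also tapping rhythm, surprise and processing carried over from earlier words. Your versions are identical before the noun and matched on the main lexical and contextual properties, so those influences should largely balance. Slowing may spill onto the fifth or sixth word, but you record those anyway. Sentence-final wrap-up could obscure it, yet the added clause moves the ending farther from the noun.

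Recall reflects guessing and interference as well as memory for the word. The clause probably adds delay and interference, but it does so in both versions, and matched plausibility and predictability limit any guessing advantage. A question after every trial may encourage rehearsal, although random order prevents readers from preparing for a particular condition. That makes your conclusion one about reading for recall, without undermining the comparison. Unpleasant nouns may also be more arousing, which limits claims about valence alone but still answers the question you posed.

Twenty minutes is unlikely to produce serious fatigue, and counterbalancing keeps sentence frames from masquerading as a condition effect. Pilot variances are imprecise, but your simulations use the revised task and cover both outcomes, with twenty readers to spare. I see nothing here that a third pilot would be likely to change.

Go ahead and run the main study with the materials exactly as they stand, aiming for 120 usable new readers and keeping the other twenty places for replacements. Before starting, preregister the exclusions and analysis, including the noun and spillover regions. I am confident this is a fair test of both predictions, though whether the effects appear is for the data to settle.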